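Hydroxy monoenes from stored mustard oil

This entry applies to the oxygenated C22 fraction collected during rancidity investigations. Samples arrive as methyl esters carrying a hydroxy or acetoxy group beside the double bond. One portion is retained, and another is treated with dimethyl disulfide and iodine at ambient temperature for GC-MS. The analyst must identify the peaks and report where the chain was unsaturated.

1. For acetates, search first at 12 mass units below the starting ester, meaning 398 for methyl acetoxydocosenoate. Substitution produces two allylic mono(methylthio) isomers, which a routine search for addition products misses.

2. Allow acetates four days, because one achieves little. Thioethers should then form somewhat over half the mixture, with tris(methylthio) products, mass 492, still minor.

3. Run free alcohols after one day, without acid hydrolysis. Their main product is the ordinary bis(methylthio) adduct, but acetonitrile/HCl breaks it down, largely to thioethers.

4. Add 86 to the mass of each group flanking the three-carbon allylic unit to predict thioether ions, or 60 for tris ions. A C13–C15 unit gives 299 and 185, or 273 and 159. Examine whole peaks, because isomers coelute.

5. Hydrogenate the retained portion over Adams' catalyst before any hydrolysis, then acetylate and methylate. Alpha cleavage reveals which end of the unit carried oxygen, and the other two carbons held the double bond.

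6. Run a known standard whenever conditions change, because these proportions are only loosely established for long chains.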